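Transfection assays are used to compare a protein's toxicity between cell lines. Survival is often divided by survival with a harmless tag. But the tag can kill cells with poor protein quality control, concealing their vulnerability. Wells given only transfection reagent expose this.

In light-driven disinfection, bare rough plastic can remove bacteria from water, probably by adhesion, while coated plastic removes few in darkness. Subtracting the bare control understates the coating's killing. In each case, the reference produces some of the outcome under test.

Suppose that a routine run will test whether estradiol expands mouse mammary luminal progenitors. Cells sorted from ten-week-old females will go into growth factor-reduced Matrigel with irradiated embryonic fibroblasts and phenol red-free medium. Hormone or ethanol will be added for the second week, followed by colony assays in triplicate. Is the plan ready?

The reference wells contain living support, which could supply the response before any treatment does. Fibroblasts correspond to the tag and the plastic, though unlike bare plastic they occur in both arms, so the comparison needs repeating without them. In human cultures they can raise progenitor frequency, probably masking a twofold estradiol effect. Reports are mixed, and in mice a false negative is only a suspicion, so test it first.

1. Measure input colony frequency.
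2. Seed 50,000 progenitors per well, with and without feeders. After seven days, give each set 10 nM estradiol or vehicle for seven more.
3. Measure Pgr, Greb1, H19 and Esr1 at 24 hours, and consider treatment day seven. Pgr induction is expected, but flat Pgr and Tff1 alone don't justify rejection.
4. If progenitors persist alone, omit feeders from the main comparison.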